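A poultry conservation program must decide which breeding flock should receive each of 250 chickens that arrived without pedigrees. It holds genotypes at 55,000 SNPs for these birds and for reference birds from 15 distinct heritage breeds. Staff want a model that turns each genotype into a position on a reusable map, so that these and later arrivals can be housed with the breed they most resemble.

A genotype g counts alleles inherited in two draws from a population's gene pool. Another bird of that breed represents different draws. An encoder trained to match two views of one bird should therefore face views that disagree in their alleles.

Masked views never disagree where both are visible, so matching individual fingerprints could suffice. This account is untested, but masking alone can multiply assignment errors by about four, and extra masking does not compensate.

The smallest disagreement is one allele. Hence, with probability q, send 0 or 2 to 1, and send 1 equally to 0 or 2, leaving no flag. The altered value g′ satisfies E[g′ − 1] = (1 − q)(g − 1). Average breed differences thus shrink but keep their direction, even at unnatural rates.

Draw q uniformly from 0 to 0.99 for each view, add independently drawn masking afterward, and train with other birds as negatives. Choose each arrival's flock from its three nearest references, after confirming on withheld birds of known breed that this beats masking alone.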